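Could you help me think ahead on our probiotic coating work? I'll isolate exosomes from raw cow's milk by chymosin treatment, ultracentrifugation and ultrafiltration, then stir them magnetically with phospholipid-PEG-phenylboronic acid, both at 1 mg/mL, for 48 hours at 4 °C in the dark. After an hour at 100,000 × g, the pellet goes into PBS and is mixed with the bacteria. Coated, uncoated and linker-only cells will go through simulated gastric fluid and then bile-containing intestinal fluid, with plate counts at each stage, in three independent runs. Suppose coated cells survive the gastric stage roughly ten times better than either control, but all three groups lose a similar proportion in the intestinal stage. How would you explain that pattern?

Let's first ask whether we still have vesicles after 48 hours with the linker. Assuming a mass near 3 kDa, 1 mg/mL is roughly 0.3 mM, comparable to the exosome lipid. That could disrupt membranes if it all inserted, but insertion is slow at 4 °C and PEG crowding limits it, typically to several mole percent. Much of the linker should stay in micelles, and the spin favours recovery of vesicles over micelles and stripped protein. We would need wholesale disruption to change the interpretation, which is unlikely here. The linker-only result also shows that exosome material is needed.

Now let's compare the coat with what attacks it. A few hundred 100 nm vesicles cover a bacterium, each containing roughly 100,000 lipids. At an assumed 10^8 cells/mL, that gives around 5 to 10 µM bound lipid. Typical intestinal fluid contains several millimolar bile salt, an excess approaching a thousandfold. The coat cannot soak that up, and bile can enter its membranes or pass between vesicles within minutes. Boronate esters also weaken in acid, so some coat may detach before the bile arrives.

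Could the intestinal stage simply be too mild to reveal protection? That matters if all groups lose very little, but not if their shared loss is substantial.

The likeliest explanation is that the exosome layer temporarily limits acid and pepsin injury, then becomes too loose or permeable to add protection against bile. Equal proportional intestinal losses preserve the earlier gain, so we still finish with roughly ten times more coated survivors, with that benefit arising in the gastric stage.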